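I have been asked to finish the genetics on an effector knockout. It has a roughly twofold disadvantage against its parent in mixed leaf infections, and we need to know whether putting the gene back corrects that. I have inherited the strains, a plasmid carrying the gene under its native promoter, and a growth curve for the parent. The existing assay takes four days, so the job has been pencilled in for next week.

A competitive defect and its correction by a plasmid need not become visible together. Rescue can trail by a week or more, so a negative on day 4 would tell me little. Gene dosage might explain the lag, but that is untested.

What I need most, then, is enough plants to keep going. From the growth curve I will pick one harvest during multiplication, one as numbers level off, and one deep in the symptomatic plateau. In bean, that means about days 4, 7 and 14. I am committing now to the last as my primary endpoint.

I need two 1:1 mixtures, knockout with parent and complemented knockout with parent, with three replicates per harvest in each of three experiments. I will divide each recovered test-to-parent ratio by its inoculum ratio and analyze the logs. A complemented value above the knockout's, with a tight confidence interval spanning zero, would fit full rescue.

The timing evidence is narrow, and my knockout might catch up by itself. If it does, I must judge rescue while the defect still exists.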